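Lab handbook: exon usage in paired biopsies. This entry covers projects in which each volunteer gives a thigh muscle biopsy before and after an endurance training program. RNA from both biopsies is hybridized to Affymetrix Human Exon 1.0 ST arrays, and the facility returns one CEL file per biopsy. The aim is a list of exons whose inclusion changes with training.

1. Run `apt-probeset-summarize -a rma` twice, with core probesets (`-s`) for exons and core meta-probesets (`-m`) for genes. Sharing this summary matters most. IterPLIER gene changes tend to exceed PLIER exon changes, so that combination makes induced genes appear to skip exons and repressed genes appear to include them. Pairing biopsies cannot cancel this.
2. Add `-a dabg` and antigenomic background probes to the exon run, because undetected exons cannot follow their gene. "Present" means p < 0.05 in at least half a visit's samples.
3. Retain uniquely hybridizing exons present at either visit, in genes with at least half their exons present at both, to limit misleading signals.
4. Subtract gene from exon signal per biopsy, since the output is already log2. Apply a paired test. The mean after-minus-before difference is the splicing index.
5. Plot this index against gene log2 fold change. The correlation should be near zero, since subtraction is meant to remove expression.
6. Confirm candidates by RT-PCR, because RMA has not been shown to identify individual events more accurately.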